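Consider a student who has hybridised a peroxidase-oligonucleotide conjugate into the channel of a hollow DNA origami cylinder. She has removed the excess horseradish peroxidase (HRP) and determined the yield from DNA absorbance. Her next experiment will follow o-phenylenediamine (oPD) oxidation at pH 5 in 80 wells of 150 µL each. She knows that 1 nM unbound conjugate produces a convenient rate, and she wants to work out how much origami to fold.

The quantity she needs is the relative activity, r, defined as the rate per mole of origami divided by the rate per mole of free conjugate. Absorbance cannot supply it, since an empty cylinder contributes to the DNA reading while catalysing nothing.

This ratio may lie far from one. Open tubes at pH 5 can deliver only about a fifth of the free rate with oPD, and less with TMB, despite having four capture strands. When occupancy is unknown, such a deficit does not prove that each enzyme has slowed. Conversely, well-filled closed cages can raise HRP turnover nearly tenfold with ABTS at pH 7.5. Laboratories disagree for reasons that remain untested, so each construct must be checked in its own buffer and substrate.

Begin with several small, independent loadings, using several capture strands per cylinder. Assay each at roughly 0.1, 0.3, 1, 5, 10, 20 and 40 nM. Alongside them, run 1 nM conjugate mixed with origami that cannot bind it, keeping pH, salts and solvent identical. Also take cylinders without capture strands through loading and purification, because even slight carryover of free HRP can account for most of the colour.

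Subtract the blanks, divide each linear initial slope by its molar concentration, and form the ratio. Then apply two equations.

Origami concentration = reference concentration / r

Picomoles = concentration in nM × volume in µL × wells / 1000

Occupancy is already contained in r. If the student's ratio were 0.2, she would need 5 nM and 60 pmol, whereas equal molarity would suggest only 12 pmol. If it were 2, just 6 pmol would suffice. Adding substrate is unlikely to offset a low ratio, since Michaelis constants change moderately at most.

Finally, she should verify the colour at her chosen reading time, add material for pilots and repeats, and divide the total by her fractional recovery to obtain the scaffold requirement.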